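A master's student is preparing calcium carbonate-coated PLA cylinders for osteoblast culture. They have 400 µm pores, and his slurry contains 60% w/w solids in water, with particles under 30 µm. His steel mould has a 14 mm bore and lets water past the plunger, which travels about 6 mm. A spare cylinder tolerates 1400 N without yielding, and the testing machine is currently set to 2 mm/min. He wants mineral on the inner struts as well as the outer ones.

**1. Will reaching 1400 N at the current setting fill the cylinders?**

It is unlikely to. The nominal pressure, force divided by bore area, is about 9 MPa at any speed, but this stroke lasts three minutes. That probably gives water time to escape, making the slurry too viscous to enter even these wide pores.

**2. How should he run the press?**

He should select displacement control at 100–200 mm/min and go directly to 1400 N. At 120 mm/min, the stroke is over in three seconds. He should rehearse on a spare and correct overshoot by setting an earlier force cutoff before considering a slower stroke. Going above 200 mm/min is unlikely to add coating.

**3. How can he tell whether it worked?**

After heating in the packed powder, cooling, sonicating and drying, he should divide mass gained by final mass, expecting roughly 6–8%, and examine a cut face. Because the penalty for slow pressing has not been quantified, he can gauge it by making otherwise identical cylinders at both speeds.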